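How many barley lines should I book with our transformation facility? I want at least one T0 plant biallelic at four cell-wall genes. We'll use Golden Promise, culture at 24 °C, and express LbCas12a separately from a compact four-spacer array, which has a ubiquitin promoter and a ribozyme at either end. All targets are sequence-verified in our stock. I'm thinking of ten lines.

Best answer: Cultivar mismatches would be the first suspect, but your sequencing excludes them. Your number, however, rests on a success rate inferred from how the parts ought to behave. Assemblies can fall well below such expectations, and any sample size calculated from them then comes out too small.

Here, strong expression and Cas12a's self-processing make high efficiency seem assured. If only a tenth of lines are actually complete knockouts, ten lines leave you empty-handed about a third of the time.

In rice, your layout can leave most lines incompletely edited. Near-complete biallelic editing comes from a dedicated Pol II cassette together with hammerhead and HDV ribozymes around each crRNA. The reason is unknown and reports conflict, so for barley in cooler culture this is a suspicion to test.

Build that version with identical spacers, and book at least 30 independent lines per design. Sequence the four amplicons and find f, the fraction biallelic at all of them. For later batches, use the better design and order at least ln(0.05)/ln(1-f) lines for a 95% chance of success. That means five if f is 0.5, but 29 if it is 0.1.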